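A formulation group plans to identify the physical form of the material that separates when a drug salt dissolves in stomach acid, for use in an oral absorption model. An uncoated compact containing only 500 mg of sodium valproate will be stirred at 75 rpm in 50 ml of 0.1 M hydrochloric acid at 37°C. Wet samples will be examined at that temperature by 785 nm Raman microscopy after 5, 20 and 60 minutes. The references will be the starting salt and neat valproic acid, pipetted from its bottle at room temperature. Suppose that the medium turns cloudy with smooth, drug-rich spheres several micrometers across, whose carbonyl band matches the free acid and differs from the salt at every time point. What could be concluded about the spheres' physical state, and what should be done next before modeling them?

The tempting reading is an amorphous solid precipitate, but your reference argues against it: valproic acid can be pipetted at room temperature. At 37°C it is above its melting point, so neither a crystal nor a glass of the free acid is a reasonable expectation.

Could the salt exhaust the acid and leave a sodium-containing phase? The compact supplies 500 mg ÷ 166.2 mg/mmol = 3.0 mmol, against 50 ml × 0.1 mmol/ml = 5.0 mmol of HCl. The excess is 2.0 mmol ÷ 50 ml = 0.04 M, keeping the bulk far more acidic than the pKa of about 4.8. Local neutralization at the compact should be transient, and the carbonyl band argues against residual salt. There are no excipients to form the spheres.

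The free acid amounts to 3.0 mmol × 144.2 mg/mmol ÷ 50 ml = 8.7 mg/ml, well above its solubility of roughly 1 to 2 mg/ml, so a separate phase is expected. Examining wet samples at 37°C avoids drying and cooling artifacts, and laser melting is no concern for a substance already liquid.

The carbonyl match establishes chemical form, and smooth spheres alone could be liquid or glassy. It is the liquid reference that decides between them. Could the spheres nevertheless hide a crystal form for which you have no reference? Their outline and a single band cannot answer that, so the question is whether anything would drive crystallization. A droplet can freeze only below the melting point of the solid it would become. Valproic acid keeps as a stable liquid on the shelf, and your samples are warmer still, so these droplets are not supercooled. A little dissolved water should lower the freezing point further, and nothing here suggests a solid hydrate.

I would conclude, with high confidence, that the spheres are liquid droplets of valproic acid, separating because the acid exceeds its ordinary solubility. Diffraction or other tests for crystalline order would not change the decision.

You can go straight to modeling them as an oil in equilibrium with dissolved drug, using the liquid's solubility at 37°C and no crystallization step. Take the initial droplet size from your images, and let the oil redissolve as it is diluted or reaches intestinal pH, where the acid ionizes.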